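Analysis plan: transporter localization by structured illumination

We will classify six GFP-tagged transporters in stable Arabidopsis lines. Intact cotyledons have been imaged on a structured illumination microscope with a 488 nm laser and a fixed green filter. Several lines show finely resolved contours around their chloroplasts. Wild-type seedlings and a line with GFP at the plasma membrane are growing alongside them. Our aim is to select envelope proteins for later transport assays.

Contours will initially be scored as possible autofluorescence. Chloroplasts can emit green light at their edges despite chlorophyll's red peak, and improved resolution does not remove this signal. Because evidence for the effect is qualitative and comes from protoplasts, we will measure its brightness in wild-type cotyledons at matched power, gain and display settings.

The primary criterion will be emitter identity. On a lifetime-equipped confocal, we will compare green-channel decay in the contours, chloroplast interiors and plasma membrane reference. We expect roughly 2–3 ns for GFP and shorter values for background, but will use our measured references. If that instrument is unavailable, we will acquire emission spectra and unmix them against GFP and wild-type chloroplasts.

We will also scan excitation and emission and reimage at the best ratio of GFP to background. Contours that lack GFP's signature, or disappear while the reference remains bright, will be classed as autofluorescence, although trace envelope protein cannot be excluded. Only lines that pass will proceed to immunogold labeling to separate the envelope from neighboring membranes and cytosol.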